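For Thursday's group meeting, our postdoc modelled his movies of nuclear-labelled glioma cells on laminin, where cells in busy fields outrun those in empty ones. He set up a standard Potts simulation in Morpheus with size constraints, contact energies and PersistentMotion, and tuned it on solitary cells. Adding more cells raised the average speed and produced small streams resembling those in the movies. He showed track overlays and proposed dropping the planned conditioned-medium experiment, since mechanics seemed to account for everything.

The overlays cannot support that proposal, because they do not show whether simulated cells go around their neighbours or through them. His energy terms allow a cell to disintegrate into patches under propulsion, and those patches can penetrate a crowd that would halt an intact cell. Tuning on solitary cells never tests this. The streams add little, as unsuccessful models make them too.

The priority is a duplicate density series that differs only by including ConnectivityConstraint. For both versions, he should watch the densest runs with cells individually coloured, count connected regions per cell with any periodic wrapping handled correctly, and plot the proportion fragmented beside the speed curve. He should be prepared for the constrained cells to slow down with crowding.

Next he must revisit his solitary-cell calibration, because rejected moves can alter motility, and adjust it if required. There is no dependable rule for when fragmentation matters, so the comparison should cover a credible spread of propulsion strengths and contact energies.

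Losing the speed-up together with the fragments would mark it as a simulation artefact. Keeping it would justify removing adhesion and other terms one by one.

Any surviving model should then face the glioma data at each field's counted density. After discarding the initial transient, he should take displacements over windows such as 50 Monte Carlo steps, convert them to unit vectors e, and calculate C(τ) = ⟨e(t)·e(t+τ)⟩. Fitting φ·exp(−τ/τp) for τ > 0, with a look at the residuals, gives the persistence time τp. Faster movement without longer persistence would be grounds for suspicion. Clustering and neighbour alignment should be compared too, and any new ingredient should come from behaviour visible under the microscope.

The conditioned-medium experiment should stay. Even a sound mechanical model cannot exclude a secreted signal.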